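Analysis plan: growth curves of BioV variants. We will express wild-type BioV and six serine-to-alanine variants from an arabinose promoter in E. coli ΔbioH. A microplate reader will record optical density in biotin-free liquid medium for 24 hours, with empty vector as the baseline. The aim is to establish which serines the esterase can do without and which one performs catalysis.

Each strain will be grown on glycerol with and without arabinose. Uninduced curves will determine the classification, provided wild-type BioV supports growth in those wells. Induced curves cannot exclude a serine: BioV lacking its nucleophile retains slight activity and rescues when abundant, probably because cells require so little biotin. Biotin-supplemented wells will confirm viability. Variants that grow uninduced will be classed as retaining the nucleophile. Any variant that rises above the empty-vector baseline only with arabinose will be classed as a candidate nucleophile mutant and advanced to purification.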